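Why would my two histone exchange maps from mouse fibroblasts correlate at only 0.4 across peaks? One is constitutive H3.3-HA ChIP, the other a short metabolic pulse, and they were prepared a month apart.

They measure different things, so 0.4 may be about right. Constitutive H3.3-HA ChIP reports steady-state occupancy, whereas a short pulse reports recent incorporation. A site that retains H3.3 for a long time can be high in the first and low in the second. Metabolic labeling also captures canonical histones deposited during replication, which matters in dividing fibroblasts.

Noise is the next candidate. Short pulses give little material, and restricting the comparison to peaks narrows the range and lowers the correlation. The month between preparations comes third, mainly through differences in confluence or chromatin fragmentation.

The quickest test is to correlate replicates within each method over the same regions. If each reaches about 0.8 or better, the disagreement is probably real, while a pulse map that agrees with itself at only 0.5 is mostly limited by noise. Without replicates, split the reads in half, though this only tests counting noise. Use matched depth, input normalization and Spearman correlation in 1 to 2 kb windows, and check that both signals rise with gene expression.

For the next attempt, prepare both from the same contact-inhibited culture, in duplicate, with an unlabeled control. If exchange is what you want, rely on the pulse, ideally with two or three chase times, or use inducible H3.3-HA for a variant-specific rate.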